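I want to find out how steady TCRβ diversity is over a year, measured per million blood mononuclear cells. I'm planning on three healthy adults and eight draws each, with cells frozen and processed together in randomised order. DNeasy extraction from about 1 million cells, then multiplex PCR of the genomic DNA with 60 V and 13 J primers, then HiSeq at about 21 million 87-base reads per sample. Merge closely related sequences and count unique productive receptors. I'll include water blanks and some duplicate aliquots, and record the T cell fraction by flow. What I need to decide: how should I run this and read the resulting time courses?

Let's follow the molecules. A million mononuclear cells gives us roughly 400,000 to 700,000 T cells and 6 µg of DNA. With 21 million reads, we have a few dozen per productive template, so depth should suffice, and 87 bases positioned across CDR3 will cover most junctions.

Could primer bias or sequencing errors create a trend? Both affect the absolute count, but shared primers, randomised processing and consistent merging should keep them similar across draws.

Input matters more. Many clonotypes appear only once, so our count will rise with the number of T cells sampled. That is partly what diversity per million mononuclear cells means, and the flow measurement lets us recognise it. We just need to prevent extraction yield from adding variation.

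So we can run this as planned, amplifying the same DNA mass each time, split across reactions as needed, and comparing at equal read depth. We then plot each person's count beside their T cell fraction and judge changes against the duplicate aliquots. Variation within that spread means stability at our resolution, movement that follows the T cell fraction suggests changing composition, and an unexplained dip should send us looking for expanded clones. We report sampled richness, which is far below whole-body diversity.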